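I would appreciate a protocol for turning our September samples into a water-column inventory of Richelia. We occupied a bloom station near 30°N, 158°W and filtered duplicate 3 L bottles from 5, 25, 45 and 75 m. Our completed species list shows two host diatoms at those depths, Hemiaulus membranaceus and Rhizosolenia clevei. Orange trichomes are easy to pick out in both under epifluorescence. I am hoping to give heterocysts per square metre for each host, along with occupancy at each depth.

Your membranes can provide all of this. Before recommending them, I checked your species list for Hemiaulus hauckii. In summer blooms at that latitude, its Richelia may fluoresce red alone and escape detection on filters. One then has to score live, lightly crushed cells on glass and multiply heterocysts per host by bottle counts of hosts. You have only H. membranaceus and Rhizosolenia, whose symbionts remain orange on filters, so follow the conventional procedure.

1. Examine each membrane systematically with the same optics and magnification. Cover all of it if you can. Otherwise, choose random fields and record what fraction of the filtration area they represent.
2. Assign each host cell to its species, and record whether it holds an orange trichome and how many heterocysts are present. Keep separate tallies for unreadable hosts and for trichomes lying outside any host.
3. Work out occupancy for each species and depth as positive cells divided by cells scored. Report the denominator too, especially at depths where hosts are scarce.
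4. Convert each heterocyst tally to a concentration by dividing by 3 L and by the fraction of the area examined. Average the duplicates, then multiply by 1,000 to obtain heterocysts per cubic metre.
5. Integrate each species over depth. For every pair of adjacent depths, multiply the mean of the two concentrations by their separation, which is 20, 20 and 30 m in your profile. Add the three products. To include the surface layer, add the 5 m concentration multiplied by 5 m, and state that you treated that layer as uniform.
6. Show the difference between duplicates as an indication of precision, bearing in mind that two bottles give only a rough estimate.

Present the totals as heterocysts per square metre over the upper 75 m. They describe standing stock, and any nitrogen fixation rate would need to be measured separately.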